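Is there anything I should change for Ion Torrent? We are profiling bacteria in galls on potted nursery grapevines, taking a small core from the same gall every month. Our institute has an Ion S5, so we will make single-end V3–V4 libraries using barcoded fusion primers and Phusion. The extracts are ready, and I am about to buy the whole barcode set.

People usually attach barcodes to standard primers, but those amplify mainly chloroplast, whatever the sequencer. A reverse primer whose final base mismatches chloroplast can suppress it almost completely, with no blocker needed. However, Phusion's proofreading will probably undo an unprotected mismatch. Specify phosphorothioate at the last 3′ linkage, or amplify with non-proofreading Taq.

Outcomes differ among labs, so compare standard and modified primers on a few cores before buying every barcode. Treat 30–90% bacterial reads, plus mostly mitochondrial leftovers, as a tentative forecast only after that sequencing confirms suppression.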